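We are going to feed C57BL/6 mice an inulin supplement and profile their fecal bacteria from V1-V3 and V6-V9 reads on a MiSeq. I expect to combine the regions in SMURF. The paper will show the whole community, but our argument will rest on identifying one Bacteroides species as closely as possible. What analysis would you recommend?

Add a reconstruction of each region alone, using the joint run's reads, references and filters. In a two-region mock, joint analysis sharpens identification on average but leaves a substantial minority of species less resolved than their better region does. This is untested in natural communities, so expect an average gain without presuming your Bacteroides benefits.

Compute exp(Shannon entropy) over all that species' candidates in each run. If one region scores below the joint value, retain both lists until independent sequencing decides. Publish the joint community profile with all three Bacteroides ambiguities.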